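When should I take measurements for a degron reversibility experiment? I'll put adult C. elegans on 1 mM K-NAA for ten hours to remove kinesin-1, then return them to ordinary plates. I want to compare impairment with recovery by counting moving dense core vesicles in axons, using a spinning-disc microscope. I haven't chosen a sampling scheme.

Best answer: With any temporary depletion, ask whether the readout could still be on its way down when treatment ends. That happens when it trails protein loss by longer than the pulse, possibly by living off earlier deliveries, while the protein stays low. It is why these adults can swim well at removal and badly a day later.

Your readout, though, is the motor's own work. Vesicle transport tracks its activity closely and largely stops by about four hours, well inside your pulse. Use the ordinary design: image at removal for the impaired state and 24 hours later for recovery, each with age-matched untreated worms. Expect very little movement at first, followed by a partial return.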